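A microbiologist would naturally assume that the dose of indole that shields normal Pseudomonas from an antibiotic is the right dose for testing mutants. But mutations can shift the protective dose, possibly by altering a balance between defence and stress. A mutant then looks unprotected, and its gene is wrongly declared essential for protection.

Enzyme hunters likewise screen new RNA-making enzymes in the mildly alkaline buffer developed for the standard one, T7. Some newcomers work best in mild acid, so they yield little and get thrown away. In both cases, an inherited setting lies at different distances from what each candidate needs.

Now take a problem in animal locomotion.

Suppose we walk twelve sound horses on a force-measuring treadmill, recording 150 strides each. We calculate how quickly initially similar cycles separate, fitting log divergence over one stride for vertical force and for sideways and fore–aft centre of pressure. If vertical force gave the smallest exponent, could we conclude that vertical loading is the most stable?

Here too, unlike things receive identical treatment, and the score may reflect how well it suits them. The signals correspond to the strains or enzymes, and the window to the dose or buffer. If vertical divergence finishes early, the fit includes a plateau, and a fast rise passes for a slow one. Unlike the enzyme hunter, though, we aren't seeking the highest value. We want the same phase of every curve.

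In healthy humans on treadmills, the rapid rise lasts about 0.5–0.75 stride for vertical force, 1.5–2 for sideways centre of pressure, and longer for fore–aft, which waveform period doesn't predict. For horses, a mismatch is only a suspicion. So plot each curve to its plateau and see where it bends. Unless a long, slow climb dominates, fit from 10% to 90% of the total rise, inspect the lines, and see whether vertical force still comes last.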